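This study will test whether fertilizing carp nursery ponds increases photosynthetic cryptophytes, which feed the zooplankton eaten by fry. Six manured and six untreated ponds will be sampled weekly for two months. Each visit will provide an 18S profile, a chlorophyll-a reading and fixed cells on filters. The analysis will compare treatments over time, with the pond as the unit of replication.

We will score probe-labeled cryptophytes for chloroplast autofluorescence in every sample, after verifying probe specificity and fluorescence in processed phototrophs. The primary outcome will be plastid-bearing cryptophytes per milliliter, calculated as their share of DAPI-stained eukaryotes times total eukaryote concentration.

Reads will be secondary, even with CRY1 and Goniomonas excluded, because other heterotrophs apparently receive photosynthetic genus names. If manure favors those cells, sequencing could suggest an algal gain where none occurred. This concern rests on sparse evidence from another habitat, so we will also report aplastidic counts by treatment.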